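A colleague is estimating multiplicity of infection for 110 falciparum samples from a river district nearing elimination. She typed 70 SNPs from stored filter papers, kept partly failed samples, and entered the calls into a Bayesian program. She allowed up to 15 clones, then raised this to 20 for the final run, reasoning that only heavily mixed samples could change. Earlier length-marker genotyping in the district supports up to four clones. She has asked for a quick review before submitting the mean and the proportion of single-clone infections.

Each SNP call pools all the clones in a blood spot. It is heterozygous when detected clones differ, homozygous when they agree, and missing when the assay fails. Where transmission is low, most people carry one clone, so most calls are homozygous.

Her reasoning assumes that those calls keep estimates low under any limit. In THE REAL McCOIL's categorical method, they do not always do so. A sample with no heterozygous calls can be assigned a count in the teens, particularly if it has many missing or minor-allele calls. Her partly failed samples are therefore at risk. Moving from 15 to 20 can change single-clone samples too, and 15 was already poorly justified. Both of her summaries could be affected.

I recommend the following revisions.

1. She should refit with maxCOI at 4, matching the independent genotyping, and with the starting value M0 at 4 or below. This is the main correction.
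2. She should confirm that failures leave at least 20 genotyped infections at each locus.
3. Beside every estimate, she should show the fractions of missing, heterozygous and homozygous minor-allele calls.
4. She should calculate expected heterozygosity as the average of 1 − p^m − (1 − p)^m across called loci, where p is allele frequency and m is the estimate. At p = 0.4, six unrelated clones predict about 95% heterozygous calls, so a nearly homozygous sample cannot support that count.
5. She should compare runs at 4, 8, 15 and 20, from different starts, sample by sample. Increases in homozygous samples are artifacts. If samples stuck at 4 have heterozygosity supporting more clones, she should raise the limit.

Her report should acknowledge that the support for local limits comes from simulations, that the error's cause remains unresolved, and that the earlier genotyping may have missed some complex infections.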